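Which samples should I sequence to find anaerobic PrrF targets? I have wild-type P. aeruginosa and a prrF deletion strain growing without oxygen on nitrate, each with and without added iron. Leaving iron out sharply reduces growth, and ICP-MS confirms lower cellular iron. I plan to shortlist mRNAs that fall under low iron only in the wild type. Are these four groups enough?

Nitrate-respiring P. aeruginosa can be iron-poor and barely growing without appreciably inducing PrrF. Your screen depends on that induction, so it could miss real targets however deeply you sequence.

Keep four groups, but replace omission with calprotectin, which binds Fe(II) while permitting growth and typically raises PrrF tens of times or more. Grow both strains in metal-replete medium with 10 mM nitrate, 5 µM Fe(II), and 1 mM calcium. Start at OD600 0.05 from replete precultures, add protein or equal buffer, and collect after roughly 8 hours at 37°C.

Experience across labs is mixed, so first try 0, 10, and 20 µM. Take the lowest dose that raises wild-type PrrF while viable counts climb in both strains, and confirm feoB and phuR induction.

Then fit expression against strain, treatment, and their interaction, looking for repression that weakens in the deletion. Those genes remain candidates. Calprotectin also withholds zinc, manganese, and nickel, so inspect znuA and mntH2 for signs of other metal responses.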